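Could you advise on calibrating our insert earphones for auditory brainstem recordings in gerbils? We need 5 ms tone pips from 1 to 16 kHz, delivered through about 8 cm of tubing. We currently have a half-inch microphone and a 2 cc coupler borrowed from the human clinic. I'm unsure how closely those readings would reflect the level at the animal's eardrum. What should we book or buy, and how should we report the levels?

Book a calibrated probe-tube microphone and measure in the gerbil's ear. A 2 cc coupler is far larger than the animal's canal, so it can substantially underestimate the level and is unreliable above about 8 kHz.

1. Get the probe's frequency correction and a 94 dB calibrator with suitable adapters. If no probe is available, use a quarter-inch pressure microphone in a sealed cavity of roughly 0.05 to 0.1 cc, which also suits daily checks.
2. Check that the earphones reach 16 kHz. Clinical ER-3 types fall off above about 4 kHz, so you may need an ER-2 or a closed-field TDT MF1.
3. Using your actual tubing and tip, measure every test frequency within about 2 mm of the eardrum in several anesthetized animals. Tube resonances make interpolation unsafe.
4. Calibrate with steady tones, then record the pips at your highest level to check for ringing and distortion.

Report dB peak-equivalent SPL, stating whether you matched baseline-to-peak or peak-to-peak amplitude. Give the microphone position or cavity volume, tubing dimensions, ramps and variation between ears, and say whether latencies are corrected for the tube's 0.23 ms delay.

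At your first recording, run a high-level block with the tube clamped. The response should disappear, and anything left suggests electrical artifact or sound leakage.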